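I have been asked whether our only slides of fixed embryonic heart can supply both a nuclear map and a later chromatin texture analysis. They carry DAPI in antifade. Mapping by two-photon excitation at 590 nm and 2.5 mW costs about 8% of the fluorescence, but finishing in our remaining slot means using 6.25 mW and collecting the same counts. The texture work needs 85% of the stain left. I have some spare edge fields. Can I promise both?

I probably can. Cubing my 2.5-fold power increase would predict sixteenfold faster fading and over 15% loss, making me refuse. But fixed DAPI's bleaching exponent should be above 1 and at most 2, so I expect roughly 2.5–6-fold. With signal following power^1.7, I need almost five times fewer frames. My worst-case dose factor is 2.5^(2−1.7), about 1.3, which leaves around 90% for the texture work.

Those exponents are only tentatively established. Before promising, I will measure fading per detected photon on edge fields at three powers and check that texture survives.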